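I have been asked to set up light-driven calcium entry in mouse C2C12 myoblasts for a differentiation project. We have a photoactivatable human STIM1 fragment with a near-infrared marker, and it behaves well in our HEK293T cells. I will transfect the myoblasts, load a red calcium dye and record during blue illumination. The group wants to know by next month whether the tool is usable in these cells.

My instinct is to pick bright cells, but that could mislead me. This fragment borrows the cell's own Orai channels, and in a β-cell line more of it can mean less calcium response, despite near-uniform success in HEK293T. That evidence is narrow, so I have to find out how myoblasts behave.

I will transfect the fragment alone and, in parallel, with human Orai1 on the same transcript. I will outline cells from barely positive to brightest, keeping the silent ones. For each, I will record F0 before any blue light and calculate (F − F0)/F0 at about 100 seconds. Then I will plot that against marker brightness and test the correlation two-sided. Resting signal needs its own plot against brightness, since a raised baseline shrinks the normalized response.

If responses decline with brightness, I will use less DNA or adopt the Orai1 version. Supplying the matching channel should make expression level largely irrelevant, which I can confirm by seeing bright cells respond again. If the fragment works throughout the range, I can use it alone.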